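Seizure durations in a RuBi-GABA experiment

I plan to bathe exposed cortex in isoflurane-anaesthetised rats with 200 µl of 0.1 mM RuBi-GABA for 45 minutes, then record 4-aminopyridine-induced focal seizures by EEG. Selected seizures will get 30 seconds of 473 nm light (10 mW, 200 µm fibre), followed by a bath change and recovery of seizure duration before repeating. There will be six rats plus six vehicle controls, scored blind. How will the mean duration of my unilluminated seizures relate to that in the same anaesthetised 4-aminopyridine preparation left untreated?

The mean duration of your unilluminated seizures should be about the same as in the untreated preparation, within the considerable variation normal for 4-aminopyridine seizures.

RuBi-GABA holds GABA coordinated to a ruthenium complex, which prevents it from activating its receptors until light releases it. Without illumination, the cortex therefore sees essentially the same convulsant drive and anaesthetic as untreated cortex.

The main thing to consider is whether the bath is really inactive between flashes. Caged GABA compounds can partly block GABA-A receptors, which might lengthen seizures, while free GABA from stray light or an earlier flash might shorten them. Receptor block is chiefly a concern at higher concentrations. You are applying 0.1 mM to the surface, and the concentration within the cortex will be lower. As for free GABA, the whole bath contains only 20 nmol of compound. With the usual shielding from room and microscope light, even an unintended release of 1% would give just 1 µM in the bath, which cortical transporters would readily take up.

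Carryover from illuminated seizures should also be small. The fibre uncages only a local portion of the compound, and uptake and diffusion should clear the released GABA from the tissue in roughly seconds to minutes. You then change the bath and wait for seizure duration to recover, so subsequent unilluminated seizures should be back at baseline. Isoflurane and the gradual decline of the 4-aminopyridine effect influence duration too, but both are shared with the untreated preparation over the same recording period.

You can therefore use the unilluminated seizures as the baseline for the effect of uncaging. Calculate one mean per rat and compare these with the six vehicle controls, expecting a ratio near one, although groups of this size will not resolve small differences.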